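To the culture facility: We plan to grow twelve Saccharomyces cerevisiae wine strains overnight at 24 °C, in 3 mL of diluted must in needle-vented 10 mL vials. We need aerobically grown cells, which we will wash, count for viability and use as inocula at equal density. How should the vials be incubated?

A shallow culture open to air takes up more oxygen when agitated, which can change what accumulates in the liquid. That probably explains why shaking these vials can scatter fermentation replicates, and why a shaken 3 mL fill can far exceed wine levels of acetaldehyde and acetic acid despite normal mean CO2 curves. People comparing fermentations should start with 5 mL, static, and check it, since labs' results differ.

For that to mislead you, though, these cultures would have to stand in for wine. You want aerated cells, you will discard the liquid, and counting corrects for unequal growth. Shake the vials as for any starter, then wash, count and inoculate.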